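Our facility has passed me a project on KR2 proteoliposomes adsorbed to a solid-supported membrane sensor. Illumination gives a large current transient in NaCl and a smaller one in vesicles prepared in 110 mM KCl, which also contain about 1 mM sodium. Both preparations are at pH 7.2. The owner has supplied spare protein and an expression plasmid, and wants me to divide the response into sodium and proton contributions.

These transients arise when pumps move charge across vesicle membranes that are capacitively coupled to the sensor. Any transported ion contributes, as can charge shifts within the protein. Since KR2 carries some potassium, labelling the KCl response as protons or leftover sodium would exaggerate their share.

1. I will first build the missing baseline with N-methyl-D-glucamine (NMG), a cation too large to be pumped. This matters most. My three buffers will contain 110 mM sodium, 1 mM sodium plus NMG, and 1 mM sodium plus potassium, with equal pH and ionic strength on both sides of the vesicles.

2. I will compare responses at comparable protein loading and attribute the potassium buffer's excess over NMG to potassium. A potassium titration at constant sodium will test that assignment.

3. I will confirm sustained transport by whole-cell voltage clamp, changing the intracellular solution that feeds the pump. Trafficking signals at both termini should help if currents are tiny.

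4. I will fit two exponentials after light-off and calculate τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂), where each A is a component's amplitude. Until saturation, more substrate should give a higher plateau and smaller τ.

5. I will probe protons with intracellular pH from 6 to 9 at low sodium, including a known proton pump. I expect KR2's plateau to stay level. If an acidic bath reduces current without slowing it, I will consider inactivation.

6. I will compare spectra and flash-induced currents at matching sodium and pH, weighting decay components by their charge, Aτ. Alkaline pH can restore the red-shifted O signal with little change in current kinetics, so absent O cannot prove proton pumping.

The evidence rests on one pump and is mixed across labs, so I need these checks in our own lipids. Residual sodium could matter at high pH, and very high affinity proton transport would remain possible.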